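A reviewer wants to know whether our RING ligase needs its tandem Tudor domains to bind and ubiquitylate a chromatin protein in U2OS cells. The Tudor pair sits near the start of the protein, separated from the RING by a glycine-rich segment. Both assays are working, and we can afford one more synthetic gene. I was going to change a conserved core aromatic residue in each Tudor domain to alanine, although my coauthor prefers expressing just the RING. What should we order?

Order a gene lacking both Tudor domains, cut at their predicted fold edges, with the glycine-rich segment and everything else intact. Either of your designs could suggest a false requirement: broken domains may interfere with the remaining protein, and the bare RING loses a linker that may bind substrate. Run both assays against wild type, empty vector and inactive RING. Activity at comparable expression lets you tell the reviewer that the pair is dispensable under these conditions. If activity disappears, check self-ubiquitylation and alternative boundaries before calling it essential.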